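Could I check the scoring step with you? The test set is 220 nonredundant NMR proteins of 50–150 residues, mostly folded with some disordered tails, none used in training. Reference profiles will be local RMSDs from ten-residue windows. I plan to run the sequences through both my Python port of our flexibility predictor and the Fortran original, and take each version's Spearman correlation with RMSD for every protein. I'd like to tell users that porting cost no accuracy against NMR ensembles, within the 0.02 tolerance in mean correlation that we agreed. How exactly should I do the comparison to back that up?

The first thing I'd consider is that NMR ensemble spread reflects restraint density and refinement as well as motion. That limits claims about true dynamics, but yours concerns agreement with ensembles, and both versions face the same reference. Disordered tails could distort a global superposition, though fitting each ten-residue window locally largely removes that problem. They may also make the correlations flattering, but equally for both programs.

Overlapping windows make neighbouring residues dependent, which would matter if you treated residues as replicates. With one score per protein and 220 nonredundant proteins outside the training set, your unit of analysis is sound. A faithful port should also give tiny paired differences, so I expect ample precision for a 0.02 margin. I see no reason to depart from an ordinary paired noninferiority comparison.

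Compute each reference profile once, and score both versions on exactly the same residues, with the same window centring, terminal exclusions and handling of tied ranks. For each protein, subtract the Fortran Spearman correlation from the Python one, then average those 220 differences. Keep them on the raw correlation scale, because that is where you agreed the tolerance. Resample the proteins with replacement about 10,000 times, keeping each pair together, and take the 2.5th and 97.5th percentiles of the mean difference.

Your claim holds if the lower limit lies above minus 0.02, which is a one-sided test at the 2.5% level. A merely nonsignificant difference would not establish it. If every difference is zero, simply report that the scores were identical.

Go ahead as planned, and report both mean correlations with their difference and its interval. If the limit clears the margin, you can confidently tell users that the port preserved mean accuracy against NMR ensembles to within 0.02 on this test set.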